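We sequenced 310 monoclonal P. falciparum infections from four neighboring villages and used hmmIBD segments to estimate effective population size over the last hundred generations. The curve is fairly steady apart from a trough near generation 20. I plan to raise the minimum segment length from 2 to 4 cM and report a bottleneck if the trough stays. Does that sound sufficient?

No. Segments from ancestors under 1.5 generations back can deepen that trough even when correctly called. A 4 cM cutoff retains them and worsens older estimates, so keep 2 cM. Removing them helps greatly in simulations, but real segments are undated. Divide each pair's shared length by map length, prune at several thresholds reaching siblings (0.25 to 0.5), and rerun IBDNe. This proxy is unvalidated, overpruning can inflate recent sizes, and labs report mixed results, so check it on matched simulations of a smooth history. Claim a bottleneck only with independent evidence.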